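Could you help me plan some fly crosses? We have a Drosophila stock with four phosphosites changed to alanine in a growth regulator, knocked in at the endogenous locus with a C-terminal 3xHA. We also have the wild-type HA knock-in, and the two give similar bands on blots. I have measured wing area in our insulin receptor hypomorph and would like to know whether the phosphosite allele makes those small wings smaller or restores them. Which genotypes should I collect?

The genotype you most need does not exist yet, so first make the four-alanine allele without HA. A tag on a mutant protein can turn a suppressor into an enhancer. Your wild-type knock-in cannot expose an effect that requires both changes, and similar bands show only similar abundance.

Amplify the mutated region from your stock, leaving out HA, and introduce it at the native locus by scarless editing. Sequence the full gene for all four changes and the original stop codon, and recheck the allele's known defect. Put independent lines into a common background, then cross them to the hypomorph, tracking the allele by PCR. Measure wings from doubles, both singles and wild type, matched for sex, crowding and temperature. Use conditions in which the hypomorph's wings could become either larger or smaller.

Evidence for such reversals is limited to one yeast allele and is partly unpublished. To see whether HA matters here, run both tagged stocks through the same crosses. They remain useful for blots.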